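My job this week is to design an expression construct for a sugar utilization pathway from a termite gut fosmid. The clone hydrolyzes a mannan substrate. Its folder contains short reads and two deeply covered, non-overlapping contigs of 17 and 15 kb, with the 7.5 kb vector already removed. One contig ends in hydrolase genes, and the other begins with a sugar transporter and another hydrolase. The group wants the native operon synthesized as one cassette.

Before I order anything, I need evidence that this operon exists. Ligation could have placed two unrelated fragments in one circle, with a complete backbone at each boundary. Short reads would merge those backbones, leaving exactly these contigs after trimming. I cannot lean on the 32 kb total, because the alternatives come to 39.5 and 47 kb, both within lambda's approximate range of 38 to 52 kb.

I will restreak the clone and send its DNA for long-read sequencing. What matters most is assembling the full circle with vector left in, supported by reads that extend through each backbone into unique flanks. I will then choose an enzyme that cuts the backbone once and spares the inserts. One fragment would support an ordinary fosmid, while two adding up to the circle would confirm a double construct.

A vector-free join between the gene groups would let me proceed with the design. Otherwise, if backbones separate them, I will treat them as independent loci, check the edge genes for truncation and express the hydrolases individually to locate the activity. The synthesis order waits until I know.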